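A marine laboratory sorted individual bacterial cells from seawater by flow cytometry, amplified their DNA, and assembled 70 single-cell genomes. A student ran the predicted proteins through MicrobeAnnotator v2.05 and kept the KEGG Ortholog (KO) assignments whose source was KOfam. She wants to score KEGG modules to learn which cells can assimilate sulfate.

**Can she score these assignments directly?**

No. This version accepts any match to a profile lacking a bit score threshold, however weak, which inflates completeness.

**What must she do first?**

She must identify thresholdless KOs in her KOfam release's metadata and delete their calls. A hit may return only if it reaches the lowest score among the sequences that built its profile.

**How can she recover real homologs that miss existing thresholds?**

She collects each unannotated protein's unfiltered hits with e-values at most 1e-5 and scores at least half the threshold, assigning a KO only if they all agree.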